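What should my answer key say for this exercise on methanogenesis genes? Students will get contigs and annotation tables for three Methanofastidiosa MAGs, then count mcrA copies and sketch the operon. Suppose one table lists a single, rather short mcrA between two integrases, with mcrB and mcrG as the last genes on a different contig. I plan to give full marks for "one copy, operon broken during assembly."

Check the contigs first. In several ANME-1 MAGs with that layout, another mcrA fragment lies beside mcrBG, presumably left unannotated because the contig stops within it. Your table might be similarly incomplete.

Run blastx on the DNA beyond mcrG against full-length McrA, and place any hit and the short gene on that reference. Shared positions with different neighbors suggest an operon copy plus a separate truncated one. Complementary pieces at contig ends fit your proposed answer. Write the key from that alignment, and if there is too little DNA to judge, give full marks for "cannot be determined."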